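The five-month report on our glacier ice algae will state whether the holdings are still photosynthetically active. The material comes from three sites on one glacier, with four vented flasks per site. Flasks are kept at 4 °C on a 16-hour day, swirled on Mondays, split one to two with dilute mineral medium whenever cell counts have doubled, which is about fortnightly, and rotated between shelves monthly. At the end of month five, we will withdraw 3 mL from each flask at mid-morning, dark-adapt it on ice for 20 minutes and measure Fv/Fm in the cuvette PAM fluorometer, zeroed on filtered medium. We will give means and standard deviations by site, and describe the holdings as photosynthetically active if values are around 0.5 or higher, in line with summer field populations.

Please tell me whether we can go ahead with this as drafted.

The measurement itself looks sound. Twenty minutes of cold dark adaptation may leave some quenching unrelaxed, but that would lower Fv/Fm and so would not create a false pass. Zeroing on filtered medium deals with background, a fixed sampling hour limits daily variation, and shelf rotation evens out the lighting. Four flasks per site is adequate for a descriptive statement.

The difficulty is whose photosynthesis is being measured. The draft describes field material and mentions no isolation or identity check. Glacier samples commonly carry snow algae and other small green algae, which often grow much more readily in liquid mineral medium than glacier ice algae do. Fortnightly splits over five months amount to about ten doublings, or a thousandfold dilution, which gives an initially rare organism ample opportunity to take over. Such a replacement could easily read 0.5 or higher, so agreement with summer field values would offer no reassurance. Even in a mixture, the green cells could contribute disproportionately, because the dark pigment of ice algae screens the measuring light.

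The steady doubling does not resolve this unless the counts distinguish cell types, and neither would agreement among sites, since every flask has been under the same selection. I cannot say that replacement has happened, but the risk is substantial, and the planned data would look much the same either way.

Go ahead with the fluorometry, provided that part of each 3 mL sample is also examined under the microscope. Count and photograph a few hundred cells, scoring intact ice algae, recognisable by their cylindrical cells or short filaments and brown-purple vacuoles, separately from other phototrophs. Describe the ice algae as photosynthetically active only for flasks where they clearly dominate the algal biovolume, and report the remainder as active mixed or replaced cultures.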